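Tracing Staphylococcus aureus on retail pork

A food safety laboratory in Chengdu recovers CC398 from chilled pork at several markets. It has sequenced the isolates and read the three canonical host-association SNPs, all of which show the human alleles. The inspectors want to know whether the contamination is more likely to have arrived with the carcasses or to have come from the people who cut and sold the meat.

These alleles cannot implicate the handlers. They exclude the classic livestock lineage common in Europe and North America, but China has another animal-adapted lineage, including pig MRSA, that gives the human result. Splitting a genome tree into classic livestock and everything else repeats the mistake. Proceed as follows.

1. Gather international references and Chinese genomes from animals, farm workers and patients. This choice matters most, because without regional animal genomes the meat isolates may look like one more human branch. Include methicillin-susceptible isolates, which form most of the regional clade.
2. Align the core genome, mask recombination and build a tree with branch support. Use the three SNPs only to locate the classic livestock clade.
3. Annotate every clade with host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.
4. Assign isolates by supported membership. Classic livestock isolates have livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, group with animal isolates and lack a complete immune evasion cluster, with tet(L), erm(B) and aac(6')-aph(2'') as support. Human-associated isolates group with human isolates and generally keep their immune evasion genes. Leave the rest unresolved.
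5. Derive local markers from farm and hospital collections of the same period. Retain genes found in at least 70% of both isolates and sequence types in one setting, and under 30% of both in the other. Farm MRSA in central China are overwhelmingly CC9, so check that these markers also hold within CC398.
6. Confirm that hosts and gene content agree across each clade. No single gene suffices, and aac(6')-aph(2'') is also common in hospital clones.

Membership of the regional animal clade directs attention towards farms and slaughter. It establishes ancestry, however, and finding where the meat was contaminated still requires sampling along the supply chain.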